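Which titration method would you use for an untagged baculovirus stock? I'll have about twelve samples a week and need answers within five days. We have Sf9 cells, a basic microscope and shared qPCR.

I'd use a gp64 immunostaining focus assay, assuming your virus is AcMNPV-based. It gives an infectious titer in two to three days, needs only your basic microscope, and handles twelve samples in one weekly batch.

Seed about 6 × 10^4 healthy, log-phase Sf9 cells per well in 96-well plates and let them attach for an hour. Add 25 µL of tenfold dilutions from 10^-3 to 10^-7 in triplicate, adsorb for an hour, then replace with a methylcellulose overlay. After about 48 hours at 27°C, fix and stain with anti-gp64, an HRP secondary and a precipitating substrate. Count wells with roughly 5 to 25 foci, and divide the mean by the dilution and inoculum volume in mL. Wash gently, because Sf9 cells lift easily. A commercial kit is the easiest way to start.

Choose qPCR if you need same-day answers or find the staining too laborious. Treat with DNase, extract, and target gp64 or ie1. It also counts noninfectious particles, so calibrate against a stock of known infectious titer and expect it to overestimate old stocks. Plaque assays are better when you need to isolate clones, but both they and CPE-based TCID50 usually take about a week.

Whichever you use, include an aliquot of one reference stock in every run so you can tell assay drift from a poor batch.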